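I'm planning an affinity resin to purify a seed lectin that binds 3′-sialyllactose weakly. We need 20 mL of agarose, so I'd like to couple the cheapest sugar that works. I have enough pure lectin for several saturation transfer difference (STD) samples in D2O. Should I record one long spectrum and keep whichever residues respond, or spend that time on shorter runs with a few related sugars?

Your first option throws residues away because one particular response is missing. If that response depends on more than the event of interest, the event can happen unnoticed. A nuclease scored by killing yeast looks inactive when it cuts near a dispensable chromosome end, because the cells rebuild the end and live.

Just as that cut must also be lethal, your contact must also put a resolved, nonexchangeable proton within about 5 Å of protein protons. Galactose bound through O4 and C6 may not. You could make a sialic acid resin and watch your lectin flow through.

Take the second option. Signals confined to sialic acid don't show that it suffices, since galactose can make up roughly 30% of the contact area with even its linkage proton silent. Compare 3′-sialyllactose, 6′-sialyllactose and α-methyl sialoside, each at 2 mM with 25–50 µM lectin and 2 s saturation. If all bind, pilot the cheap resin. If only the first binds, couple a ligand that retains the α2,3-linked galactose.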